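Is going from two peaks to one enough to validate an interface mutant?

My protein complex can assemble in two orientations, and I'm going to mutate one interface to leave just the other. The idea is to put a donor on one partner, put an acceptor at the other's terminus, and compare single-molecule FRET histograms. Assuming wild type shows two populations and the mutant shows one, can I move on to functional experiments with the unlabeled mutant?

Not yet. That histogram describes the labeled mutant, and your functional work will use the unlabeled one.

The distinction matters in the Ruminococcus champanellensis XMod-dockerin–cohesin complex. With DBCO-Alexa Fluor 647 at dockerin's C terminus and Cy3b on cohesin, the R191A/L195E mutant shows no peak for the orientation called mode A, while wild type shows both peaks. Yet in pulling without dyes, some two thirds of mutant complexes bind in mode A. The acceptor label disfavors that orientation, although differences between the assays may contribute to the gap too. How far this extends to other dyes and complexes is unresolved, so a terminal site doesn't earn an exemption.

Here is what to do.

1. Make labeled and unlabeled batches of the mutant itself. This is the comparison that counts. Add unlabeled wild type as a positive control.
2. Choose one readout that tells the orientations apart without using the dye. For a dockerin-like complex, begin with atomic force microscopy at 400 nm/s, with each partner tethered at a defined site and fused to a ddFLN4 marker domain.
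3. Verify that the readout detects the targeted orientation in your wild type. If it can't, switch readouts before testing the mutant.
4. Measure all samples under the same conditions, as near as possible to the buffer and binding time of your functional experiments.
5. For pulling, discard traces unless both markers unfold, then classify the rest. In the R. champanellensis complex, mode A includes both high-force ruptures and low-force ruptures that come after XMod unfolding. Your complex will need its own assignments.
6. Divide the events in the targeted orientation by all accepted events for each batch. The unlabeled mutant's value shows what survives the mutation, and its difference from the labeled value shows what labeling changes.

Proceed with it as a knockout only if the orientation appears in wild type and is gone from the unlabeled mutant.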